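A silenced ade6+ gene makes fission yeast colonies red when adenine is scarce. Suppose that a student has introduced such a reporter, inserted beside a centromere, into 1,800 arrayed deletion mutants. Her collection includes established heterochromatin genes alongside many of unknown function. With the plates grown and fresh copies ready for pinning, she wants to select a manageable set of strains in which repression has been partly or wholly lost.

Intermediate colour is a much weaker sign of lost silencing than intermediate growth without adenine, although both readouts reveal strong defects. The student should therefore pin onto adenine-free medium and rate colony size from 1 to 4, meaning strong, intermediate, just above wild type and wild type. She keeps all the 1s and 2s, imposing no colour condition and adding no quota of pink strains. Since the advantage is not established for every insertion site, she should compare the fraction of established silencing genes in each class under both readouts.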